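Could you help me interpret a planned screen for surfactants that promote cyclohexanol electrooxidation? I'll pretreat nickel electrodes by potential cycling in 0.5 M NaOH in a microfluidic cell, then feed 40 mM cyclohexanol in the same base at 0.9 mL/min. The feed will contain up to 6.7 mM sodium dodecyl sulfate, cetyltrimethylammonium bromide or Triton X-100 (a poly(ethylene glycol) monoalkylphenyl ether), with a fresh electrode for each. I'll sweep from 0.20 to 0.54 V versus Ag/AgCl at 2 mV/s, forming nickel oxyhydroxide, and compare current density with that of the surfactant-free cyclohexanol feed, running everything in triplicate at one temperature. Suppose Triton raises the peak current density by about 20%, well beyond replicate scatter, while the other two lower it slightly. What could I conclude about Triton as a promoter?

Consider what a Triton molecule experiences in your cell. It arrives mostly in micelles, exchanging rapidly with free molecules, with its poly(ethylene glycol) chain exposed to the water. Early in the sweep it meets nickel hydroxide and can do little but adsorb. For roughly the last minute, however, it meets nickel oxyhydroxide, which readily oxidises primary alcohols, and its chain ends in just such a group. It can then become a substrate, giving up four electrons on the way to a carboxylate, and possibly more through ether cleavage. The potentiostat counts these along with those from cyclohexanol.

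Could that supply 20%? At 6.7 mM, Triton's end groups offer about 27 mM of electrons, against 80 mM for converting your cyclohexanol to cyclohexanone, or roughly a third as much. Its bulk and slower diffusion will reduce that contribution, but the flow keeps replenishing it, and alcohol oxidation on nickel is usually limited largely by surface kinetics. It could plausibly account for much or all of the gain.

The other surfactants offer no reassurance. Neither carries a hydroxyl group, and bromide should not oxidise in this window, so they mainly block sites or hold cyclohexanol in micelles. Two slight decreases and one increase could therefore arise with no promotion at all.

You could conclude that Triton raises the total anodic current, but not that it promotes cyclohexanol oxidation, and I would suspect its own oxidation first. Run each Triton concentration without cyclohexanol and compare with base alone. Extra current similar to your gain would support that explanation, although subtraction is only approximate because the two alcohols compete for sites. Then electrolyse at a fixed potential with and without Triton, and measure cyclohexanone and any ring-opened acids by chromatography. Call Triton a promoter only if those products form faster.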